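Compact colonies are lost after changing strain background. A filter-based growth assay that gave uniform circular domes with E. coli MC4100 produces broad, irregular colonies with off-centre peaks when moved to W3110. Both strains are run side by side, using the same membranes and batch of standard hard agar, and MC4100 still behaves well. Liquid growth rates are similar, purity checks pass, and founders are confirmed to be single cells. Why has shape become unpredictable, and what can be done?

The likeliest cause is flagellar motility. MC4100 carries an flhD mutation and makes no flagella, whereas W3110 usually swims. Even on hard agar, a wet membrane can hold enough liquid for early daughter cells to swim apart. They start separate microcolonies, which merge into a broad colony with off-centre peaks.

A less likely cause is a difference in adhesins or matrix, such as type 1 fimbriae, antigen 43 or curli, particularly if you grow at 30°C or below, where curli are favoured.

I would proceed in this order:

1. Look at the founders after four to eight hours. Detached cells around W3110 point to swimming, while compact microcolonies that distort later point to adhesion or matrix. Also stab both strains into 0.3% tryptone agar overnight at 30°C, since W3110 stocks vary in motility.

2. Try a drier surface in the same run. Dry plates open in a flow hood for 20 to 30 minutes, raise the agar to 2%, and let the inoculum absorb fully. Improvement supports swimming, though no change does not rule it out, as the membrane may stay wet. Drying also affects colony height, so treat all strains alike.

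3. For a lasting fix, delete fliC in W3110. P1 transduction from the Keio mutant is straightforward, and you can remove the kanamycin cassette with pCP20. This is cleaner than deleting flhDC, which regulates other genes too. Leave adhesin and matrix genes intact at this stage, since removing flagella is probably enough and further deletions could themselves alter shape. Confirm the loss of swimming, then compare parent, mutant and MC4100 on filters. Restored domes would show that flagella are responsible.

4. If the nonmotile strain is still irregular, compare it with MC4100 on Congo red plates at your assay temperature. Test a csgA deletion if it binds more dye, and otherwise try fimA or flu.

If W3110 must stay unmodified, or you are studying something that depends on flagella, try 0.2 µm track-etched polycarbonate, which lacks the spongy structure of most other membranes, or grow directly on agar. Cells may swim on polycarbonate too, so check a few colonies at 24 hours first. If you adopt the fliC deletion, put it in every strain you compare, including the reference.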